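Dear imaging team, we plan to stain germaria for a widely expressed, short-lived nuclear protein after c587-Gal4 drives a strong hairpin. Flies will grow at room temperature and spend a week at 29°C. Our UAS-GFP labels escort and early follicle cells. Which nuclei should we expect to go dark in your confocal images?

Expect more than the green ones. A marker with requirements of its own can stay silent in affected cells. In kidney chips, for example, some compounds kill cells without raising an injury marker, possibly because its release is impaired. Here, Gal4 probably silences genes at levels too low for visible GFP, so the green outline understates the loss.

With c587, cap cells lose protein along with escort and early follicle cells, and their staining may vanish. Rearing at 18°C would still leave it reduced. Germ cells should stay bright, while the terminal filament presumably does but is unverified. Please bring matched controls and include PZ1444, so we can find cap cells independently and compare their background-subtracted intensity between genotypes.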